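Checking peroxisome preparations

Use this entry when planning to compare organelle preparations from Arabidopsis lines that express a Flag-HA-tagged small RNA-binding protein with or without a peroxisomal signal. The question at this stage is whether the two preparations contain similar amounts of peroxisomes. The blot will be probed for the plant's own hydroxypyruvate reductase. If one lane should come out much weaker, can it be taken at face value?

Read this blot at face value. Faint bands can mislead when the protein sought is the tagged fusion, which can deliver small RNA while barely showing in peroxisomes and is then judged by signal-dependent cargo delivery. Here you are detecting the resident marker, for which ordinary blots are right.

1. Load equal protein at your usual marker amount, so that the lanes are comparable.
2. Check for even transfer, so that band strength reflects the sample.
3. Repeat a preparation with much less marker, because it contains less peroxisomal material. If the bands are similar, proceed with both.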